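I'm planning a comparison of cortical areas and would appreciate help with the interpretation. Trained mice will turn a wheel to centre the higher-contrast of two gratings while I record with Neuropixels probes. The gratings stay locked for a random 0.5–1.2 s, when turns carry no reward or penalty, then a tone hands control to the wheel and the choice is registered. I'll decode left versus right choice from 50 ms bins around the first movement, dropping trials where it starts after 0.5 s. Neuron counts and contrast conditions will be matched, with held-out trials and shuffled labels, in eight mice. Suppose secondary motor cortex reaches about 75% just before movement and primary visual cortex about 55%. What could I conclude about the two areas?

Let's draw the timeline: gratings on, first movement, tone, registered choice. Because we keep only movements starting within 0.5 s, every one begins while the gratings are locked and turning earns nothing. So we should ask whether that first turn has anything to do with the choice registered later.

If early turns were mostly fidgets, we would be aligning to the wrong event. But trained mice generally start turning towards their answer when they see the stimulus and carry on through the tone. Suppose, as a rough illustration, that one turn in ten is reversed. A decoder that reads the first turn with 81% accuracy would then score about 75% on final choice, and one at 56% would score about 55%. Both areas shrink towards chance and keep their order. Unrelated fidgets would also struggle to give us 75% in the first place. We can confirm the agreement directly from the wheel traces.

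Next, could we be decoding what the mouse sees? Stimulus side predicts choice, but with left and right choices matched within contrast conditions, that shortcut is gone. The lock helps too, since turning cannot yet move the gratings and give visual cortex a direction-specific motion signal. Bins that end before movement onset also largely avoid feedback from the turn itself.

So we can conclude that, on these early-movement trials and for equal numbers of neurons, secondary motor cortex carries substantially more decodable information about the upcoming left or right choice than primary visual cortex does just before movement. The 55% is weak information if it beats the shuffle, and otherwise no detectable information. Choice here includes preparation of the chosen action, so the comparison does not tell us that motor cortex makes the decision or that visual cortex is dispensable.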